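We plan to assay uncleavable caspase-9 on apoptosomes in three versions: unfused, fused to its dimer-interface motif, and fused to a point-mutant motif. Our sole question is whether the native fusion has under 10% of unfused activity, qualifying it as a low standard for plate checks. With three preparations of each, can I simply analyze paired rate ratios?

Your mutant tail resembles other supposed zeros that retain activity. Electrophysiologists replace chloride with gluconate to silence an anion current, for instance, yet gluconate still carries some of it. Likewise, a point-mutant tail can fully inhibit caspase-9, probably because tethering compensates for weak binding. That would make a specific block seem artifactual, so claims about mechanism are safer with a scrambled control.

But the error needs the mutant to enter your conclusion. Your criterion involves only the other two proteins, and a low standard serves whatever makes it low.

Go ahead without new constructs. Subtract the enzyme-free blank, divide each native-fusion rate by its paired unfused rate, and accept the standard if the upper confidence limit falls below 10%.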